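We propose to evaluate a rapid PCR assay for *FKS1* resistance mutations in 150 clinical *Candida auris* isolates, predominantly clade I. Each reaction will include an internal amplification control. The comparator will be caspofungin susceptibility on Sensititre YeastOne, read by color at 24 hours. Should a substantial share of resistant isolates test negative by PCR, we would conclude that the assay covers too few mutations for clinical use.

**Review.** Failed amplification is the standard explanation for false negatives, and the internal control adequately addresses it.

I am less comfortable with the comparator, which is itself an indirect measurement. A readout of metabolic activity may remain strong in cells that a drug has successfully inhibited. When such a readout serves as the standard, its false positives are counted as the new test's misses.

That is a real prospect here. A minority of wild-type *C. auris* isolates, so far from clade I, turn the full caspofungin row pink despite reduced growth. They cannot be distinguished from mutants by that row's color. The PCR would correctly find no mutation, its sensitivity would be underestimated, and the authors might abandon a useful assay. The proposed conclusion would not follow.

I recommend revising the comparator. Whenever the caspofungin row is entirely pink, readers should inspect it with a magnifying mirror and record the lowest concentration with about 50% less growth than the drug-free control, irrespective of color. As this is subjective and off-label, two blinded readers should validate it against reference microdilution and sequenced strains.

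Micafungin and anidulafungin should be added to the analysis and read by color, with either MIC above 0.25 mg/L raising suspicion of a mutation. That value is only a screen, so flagged and discordant isolates should undergo *FKS1* sequencing before any is counted as a PCR failure.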